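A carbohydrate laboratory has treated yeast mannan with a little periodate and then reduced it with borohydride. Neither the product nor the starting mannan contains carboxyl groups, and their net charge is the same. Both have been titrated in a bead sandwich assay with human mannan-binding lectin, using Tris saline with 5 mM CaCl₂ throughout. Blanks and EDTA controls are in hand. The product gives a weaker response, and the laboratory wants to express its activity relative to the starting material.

Most people would first compare the two curves in the buffer already used, and here that is correct.

That comparison can mislead when a modification introduces carboxylates, as TEMPO oxidation does. In that case, 5 mM calcium can understate the derivative's binding even when calcium is in vast excess, and a series at 5, 30 and 100 mM is needed to reveal the partly recoverable loss. This product has no carboxyl groups and no added charge. Periodate opens sugar rings to give aldehydes, and borohydride reduces those to neutral alcohols, so the reason for that series is absent.

The ordinary calculation follows from how the signal forms. A polymer must bind the bead and then bind the detecting lectin. Let q describe its combined effectiveness in those steps, and let m be its mass concentration. If the curves share a shape, the response above background is a common increasing function, g(q × m). At equal responses:

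q(treated) × m(treated) = q(native) × m(native).

Relative activity is therefore q(treated)/q(native) = m(native)/m(treated).

1. Subtract the buffer blank from every reading, since background is not part of g.
2. Confirm that EDTA in excess of calcium abolished binding, as expected for this lectin.
3. Select a response on the rising part of both curves. Saturated readings cannot distinguish concentrations, so dilute further if necessary.
4. Interpolate the concentration of each polymer that gives this response.
5. Divide the native concentration by the treated concentration, and use the replicates to estimate uncertainty.
6. Repeat at a second response level. Agreement supports a single ratio, while disagreement means that the full curves should be reported.

State the result as relative sandwich activity at 5 mM calcium. Because it combines capture and detection, it does not give the affinity of an individual sugar residue.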